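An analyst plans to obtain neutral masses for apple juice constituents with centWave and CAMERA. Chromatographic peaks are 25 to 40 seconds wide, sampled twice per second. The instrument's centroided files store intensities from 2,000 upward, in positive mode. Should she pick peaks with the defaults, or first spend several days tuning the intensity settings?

Peak width is a common concern, but hers lie within centWave's default range of 20 to 50 seconds. The plan does apply a fixed admission rule, and such rules can exclude real but modest cases, much as counting only perfect motif matches overlooks sites that an antibody detects.

That requires some true cases to fall short. In centroided TripleTOF files, many adducts and fragments miss the default prefilter's three scans at intensity 100. Protonated ions mostly survive, but without partners they give CAMERA no mass.

In her files, however, even the smallest stored value is twenty times the threshold. Any ion recorded for three scans passes, and her peaks span dozens. Disabling the prefilter would recover no usable chromatographic peak. She should keep `prefilter = c(3, 100)`, pick peaks with the defaults, and proceed to annotation as usual.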